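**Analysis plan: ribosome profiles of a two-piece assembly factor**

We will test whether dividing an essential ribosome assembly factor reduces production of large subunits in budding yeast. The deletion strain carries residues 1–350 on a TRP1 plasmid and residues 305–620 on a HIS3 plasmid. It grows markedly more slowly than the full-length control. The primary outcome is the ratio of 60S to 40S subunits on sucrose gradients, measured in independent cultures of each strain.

**Eligible cultures.** We will analyse only cultures kept without tryptophan and histidine from maintenance plate to harvest. Any passage in rich medium, including a final overnight expansion, will disqualify a sample. Although both fragments are needed for life, recombination within their shared coding segment could regenerate the whole gene and allow loss of a plasmid. These fitter cells would move the subunit ratio towards normal and conceal a defect.

**Growth.** Controls will carry both markers and share the same synthetic glucose medium at 30°C. Each stage will last the measured doubling time multiplied by log2(target OD/starting OD). We will collect cells in log phase and meet any shortfall with larger volumes.

**Verification.** Before viewing the gradients, we will immunoblot each lysate alongside the control, using antibodies recognising both fragments. Split-strain lysates containing full-length protein will be discarded, and unusually rapid growth will be flagged.

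**Limitations.** Evidence for overnight reversion is sparse and comes from a different protein. Selection may also spare recombinants retaining both markers, so no sample is exempt from blotting.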